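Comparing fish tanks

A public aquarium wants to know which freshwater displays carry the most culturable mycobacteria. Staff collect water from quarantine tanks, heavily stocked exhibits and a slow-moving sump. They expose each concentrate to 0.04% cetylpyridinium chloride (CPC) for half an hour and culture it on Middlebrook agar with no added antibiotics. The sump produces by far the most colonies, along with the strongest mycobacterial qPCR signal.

These totals cannot be compared until the mycobacterial share of each is known. CPC reduces other organisms without eliminating them. In microbe-rich water the survivors may form over nine tenths of the colonies, while clean water gives mostly mycobacteria. The sump's qPCR signal cannot vouch for its plates, since sluggish water may encourage both groups.

1. Measure heterotrophic plate counts with every sample. Be suspicious at thousands of CFU/mL. This is an unvalidated guide from drinking water, so check it against your own identifications. At supply taps, also measure disinfectant residual and collect both first-draw and flushed water.
2. Plate several volumes of suspect water, aiming for 1–300 colonies per plate. Try antibiotic-containing selective medium alongside, and check how well it recovers mycobacteria.
3. Select at least 10% of the colonies, either randomly or in proportion to the abundance of each colony type. Taking one of each type distorts the fraction. Select more when mycobacteria are rare, because finding none in n random picks still permits a share near 3/n.
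4. Identify the isolates by MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Record mycobacteria, other organisms, unidentified isolates and failed subcultures separately. Examine unidentified isolates by acid-fast staining or sequencing.
5. Make the correction that matters most: adjusted CFU/L = presumptive CFU/L × (mycobacterial isolates ÷ isolates analyzed). Each sample needs its own fraction. Applying a clean tank's fraction to the sump would preserve the error.
6. Present both counts with the number analyzed, and reorder the tanks. Any earlier report should warn that high-background plates may hold mostly other organisms.

A sump that falls to last place has not thereby been cleared. Competitors can conceal mycobacteria and CPC kills some, while qPCR includes dead cells. When the adjusted count is low and qPCR is high, state both and describe the culture as compromised.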